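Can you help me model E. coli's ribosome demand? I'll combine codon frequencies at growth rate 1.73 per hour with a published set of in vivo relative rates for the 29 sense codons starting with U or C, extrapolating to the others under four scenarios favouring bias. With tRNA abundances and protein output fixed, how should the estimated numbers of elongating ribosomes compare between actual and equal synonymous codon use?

Elongating ribosome number equals amino acid output multiplied by mean time per codon, so compare frequency-weighted averages of 1/rate, holding amino acid composition constant.

All four scenarios inherit any errors in those 29 rates, so their agreement cannot validate the exact saving. However, a common scaling error cancels in the ratio, and scattered errors partly average out. Reversing the result would require preferred codons to be systematically slower, although they generally match the more abundant tRNAs.

Actual usage should therefore need fewer elongating ribosomes than equal usage in all four scenarios, with the fractional saving equal to 1 − (actual mean time/equal-use mean time). Your favourable extrapolations make that a generous estimate.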